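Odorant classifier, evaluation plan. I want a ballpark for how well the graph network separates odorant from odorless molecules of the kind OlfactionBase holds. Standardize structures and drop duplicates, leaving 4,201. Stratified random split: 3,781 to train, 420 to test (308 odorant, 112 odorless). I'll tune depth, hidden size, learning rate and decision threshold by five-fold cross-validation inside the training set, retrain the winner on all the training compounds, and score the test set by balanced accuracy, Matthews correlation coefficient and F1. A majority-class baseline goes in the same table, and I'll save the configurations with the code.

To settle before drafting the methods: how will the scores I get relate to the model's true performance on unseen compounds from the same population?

Let's start with what the test set gets to influence. We remove duplicates before splitting and choose everything, including the threshold, inside the training set. The winning cross-validation score may be slightly optimistic, but that optimism doesn't carry into the 420 test compounds.

Could we draw an unusually easy or hard test set? Suppose sensitivity is about 0.90 and specificity about 0.80. With 308 odorants, the standard error on sensitivity is roughly 0.017, and with 112 odorless compounds, that on specificity is roughly 0.038. The odorless class therefore limits our precision. Together they give a standard error near 0.02 for balanced accuracy. Set against a margin of about 0.35 over the baseline, that is small. It could reorder two closely matched models, but it has no preferred direction and won't spoil a ballpark.

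We might also worry about close analogues landing on both sides of the split. However, new compounds from this same population will have analogues in training at about the same rate, so a random split matches our question. Unfamiliar chemical families would be a different target.

Then we have the threshold, tuned on models trained with about 3,025 compounds and applied to one trained with 3,781. That 25% increase may shift calibration a little, but we test the final model with its final threshold, so any cost is included in the score.

We should therefore get approximately unbiased estimates of performance on unseen compounds of the OlfactionBase kind. At the performance assumed above, rough 95% margins are ±0.04 for balanced accuracy, ±0.08 for Matthews correlation and ±0.025 for odorant F1. Our majority-class baseline will score 0.50, zero by convention and about 0.85 respectively, so the first two metrics will show the gain most clearly. We can draft the methods as planned.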